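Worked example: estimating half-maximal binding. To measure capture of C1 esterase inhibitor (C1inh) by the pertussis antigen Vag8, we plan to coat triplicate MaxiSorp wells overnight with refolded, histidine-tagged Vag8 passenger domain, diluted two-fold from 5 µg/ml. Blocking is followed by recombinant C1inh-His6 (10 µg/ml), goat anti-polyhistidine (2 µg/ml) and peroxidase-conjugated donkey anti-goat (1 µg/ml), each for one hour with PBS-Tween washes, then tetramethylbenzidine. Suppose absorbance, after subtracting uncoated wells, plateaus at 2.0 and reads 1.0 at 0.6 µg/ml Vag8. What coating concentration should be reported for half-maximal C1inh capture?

I can see that 1.0 is half of the 2.0 plateau, which points to 0.6 µg/ml, but I first need to know what produces the colour. Detecting a binding partner through its tag relies on that tag being absent from whatever coats the plate. Here, both the C1inh and the coated Vag8 carry histidine tags.

The goat anti-polyhistidine can therefore bind Vag8 directly, whether or not any C1inh has been captured. That signal will rise with the coating concentration and level off as the plastic or the detection system saturates, just as a capture curve would. Subtracting uncoated wells doesn't remove it, because those wells lack Vag8 and its tag. Blocking and Tween washes won't remove it either, since this is specific antibody binding.

Could it be small enough to ignore? I would need adsorption to hide nearly all the Vag8 tags, yet tagged proteins on MaxiSorp are usually readily detected this way. Every coated molecule brings a tag, whereas only those that have refolded properly and landed in a suitable orientation can capture C1inh. I would expect the direct signal to rival or exceed the capture signal, and even completely inactive Vag8 could give these readings.

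I wouldn't report any half-maximal C1inh capture concentration from these data. The 0.6 µg/ml value is the midpoint of total anti-histidine signal, probably reflecting Vag8 coating in large part. I would repeat the titration with an antibody against C1inh itself and a matching secondary, or with the tag removed from Vag8, and include wells without C1inh at every coating concentration. Once those wells read near background, the new midpoint can be reported as the coating concentration for half-maximal capture under these conditions, although it won't be a dissociation constant.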